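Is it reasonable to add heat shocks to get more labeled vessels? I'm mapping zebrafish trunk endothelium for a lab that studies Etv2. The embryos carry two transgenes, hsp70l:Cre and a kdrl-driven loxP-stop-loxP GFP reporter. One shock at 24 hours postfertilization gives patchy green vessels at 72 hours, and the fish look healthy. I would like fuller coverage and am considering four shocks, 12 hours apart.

Your heat shock promoter drives Cre, so each pulse just gives unrecombined cells another chance to remove the stop cassette. Adding shocks is a sensible way to fill in the labeling.

That schedule causes trouble when the induced protein is a normally short-acting specification factor. With ubiquitous Etv2, one shock produces strong ectopic kdrl:GFP in fast muscle, while four at your spacing leave next to none and weaken the signal in normal vessels. Even that depends on the system, since cultured human cells can convert over days of continuous ETV2 and should be tested that way, with and without withdrawal. Neither of your transgenes makes Etv2, and later pulses will not undo an excision.

Go ahead with four shocks at your usual temperature and duration. Compare the labeled fraction of intersomitic vessels with that in once-shocked siblings of the same age. Keep some embryos unheated to reveal leaky recombination, and do your ordinary health checks. Cells that recombine after the last shock may need another day to become bright.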